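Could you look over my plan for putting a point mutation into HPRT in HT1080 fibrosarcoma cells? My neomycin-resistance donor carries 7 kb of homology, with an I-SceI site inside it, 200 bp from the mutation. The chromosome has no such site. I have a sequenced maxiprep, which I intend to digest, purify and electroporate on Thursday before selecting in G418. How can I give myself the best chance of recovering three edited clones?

Skip the digest and let the cells cut the donor. Electroporate 10 micrograms of circular donor with about 13 micrograms of plasmid expressing nuclear-localized I-SceI in 0.8 mL. Free ends promote integration, but in this setting pre-cutting can cost about two thirds of your resistant colonies and may leave you without targeted clones.

Before that, move the site about 1 kb from the mutation, keeping homology on both sides. At 200 bp, expect most targeted clones to lose your edit. This is worth postponing Thursday's run.

The evidence is narrow, so pilot both donor forms alongside uncut donor without nuclease, matching total DNA with empty vector. Select at several densities, and plate about 500 cells per condition without drug to obtain plating efficiency. Integration frequency is resistant colonies divided by the product of cells plated and plating efficiency.

Budget for several thousand resistant colonies, since only around one per thousand may be targeted. Confirm both junctions, loss of the unmodified locus product and the mutation. Then counterselect for backbone loss and sequence again.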